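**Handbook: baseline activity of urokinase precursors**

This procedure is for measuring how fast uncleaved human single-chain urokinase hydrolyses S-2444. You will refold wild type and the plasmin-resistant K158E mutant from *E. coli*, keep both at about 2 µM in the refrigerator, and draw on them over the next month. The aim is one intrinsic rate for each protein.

1. Store both proteins with 10 mM benzamidine. Uninhibited wild type gains about tenfold in activity over a month at 4 °C, and even K158E reads slightly higher.
2. Remove the benzamidine by size exclusion just before use, because carryover lowers rates.
3. Assay immediately, since the protein is now uninhibited. Use 100 nM protein and 50 µM S-2444 at pH 7.4 and 37 °C.
4. This routine's degree of protection isn't established, and active two-chain enzyme elutes with the precursor. A trace can dominate the signal, so record each rate as an upper limit.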